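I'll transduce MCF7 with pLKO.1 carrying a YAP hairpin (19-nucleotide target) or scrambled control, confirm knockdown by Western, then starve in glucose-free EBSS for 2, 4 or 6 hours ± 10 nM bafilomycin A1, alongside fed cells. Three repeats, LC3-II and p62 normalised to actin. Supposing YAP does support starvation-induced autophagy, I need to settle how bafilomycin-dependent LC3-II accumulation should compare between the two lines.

Let's define flux as actin-normalised LC3-II with bafilomycin minus LC3-II without it, for each line and time. We need that difference because LC3-II alone rises with either faster formation or slower clearance.

Is 10 nM enough? It is at the low end, and a partial block would underestimate flux, especially at two hours. But bafilomycin is potent, and reversing our comparison would require substantially different inhibition in two lines from the same parent. A compressed difference is likelier, and one comparison with 100 nM will show whether we have reached the plateau.

Could glucose withdrawal hide YAP's contribution? Energy stress inhibits YAP and can restrain autophagy, but our knockdown precedes starvation, so YAP-dependent proteins will already have fallen. That may limit the effect's size without changing its direction.

We should therefore see less bafilomycin-dependent LC3-II accumulation in the YAP knockdown than in scrambled cells, probably clearest at four to six hours, with less p62 clearance. If YAP supports autophagosome formation, the bafilomycin lane will be lower. If it supports clearance, LC3-II may already be high without the drug and rise little further. Either way, the increment is smaller.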